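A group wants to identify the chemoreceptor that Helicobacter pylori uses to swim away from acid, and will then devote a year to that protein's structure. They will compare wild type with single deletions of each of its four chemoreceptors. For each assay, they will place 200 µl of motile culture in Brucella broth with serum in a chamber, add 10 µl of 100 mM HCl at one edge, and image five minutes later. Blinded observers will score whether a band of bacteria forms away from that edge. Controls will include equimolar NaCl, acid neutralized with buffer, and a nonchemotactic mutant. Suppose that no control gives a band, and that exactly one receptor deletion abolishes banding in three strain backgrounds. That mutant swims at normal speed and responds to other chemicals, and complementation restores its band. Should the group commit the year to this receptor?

The genetics are persuasive. Three backgrounds and complementation make a stray mutation very unlikely, while normal speed and responses to other chemicals argue against a broken motor or signaling pathway. The nonchemotactic mutant shows that the band requires steering, so it is not simply a line of cells immobilized by acid. Salt and neutralized acid exclude chloride and the disturbance of adding liquid. I accept that this receptor is needed for the band.

But what are the cells steering by? The addition amounts to nearly 5 mM HCl once mixed, and much more at the edge, in a rich medium full of active bacteria. H. pylori responds to acid by admitting urea to its urease, consuming it and releasing ammonia that neutralizes the acid. Serum supplies urea, which is itself an attractant for this organism. Over five minutes, the cells could therefore soften the pH gradient while creating a urea gradient that leads away from the same edge. Acid can also release carbon dioxide and change the charge of nutrients. Neither salt nor neutralized acid would set off any of this.

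A receptor for one of those secondary cues could pass every test described. Its deletion would abolish the band in all three backgrounds, complementation would restore it, and unrelated responses would remain. Meanwhile, the mutant might still avoid acid without gathering into a visible band. If two other receptors each sufficed to detect acid, single deletions would miss both. The group could then spend a year searching a structure for a pH-sensing mechanism it does not contain.

I cannot say that this is happening, and the candidate may be right. Still, the alternative rests on ordinary H. pylori physiology and would take only weeks to test. I would not commit the year yet. I would first track washed, dilute wild-type, mutant and complemented cells during their first seconds near an acid source in defined, urea-free medium. If avoidance there also depends on this receptor, the structural work should begin.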